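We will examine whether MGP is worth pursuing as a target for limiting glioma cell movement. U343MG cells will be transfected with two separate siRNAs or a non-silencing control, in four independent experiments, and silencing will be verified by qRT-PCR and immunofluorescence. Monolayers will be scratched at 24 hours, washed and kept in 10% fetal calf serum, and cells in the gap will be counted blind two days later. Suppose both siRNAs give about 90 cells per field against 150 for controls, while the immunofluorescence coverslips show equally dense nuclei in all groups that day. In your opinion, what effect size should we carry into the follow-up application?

The main thing to settle is whether fewer cells in the gap means less movement. Two days in 10% serum allows roughly one or two divisions, so the count includes both cells that crawled in and their daughters. If MGP silencing slowed growth or killed cells, you could get a lower count with unchanged motility.

To explain 90 against 150 that way, silenced cells would have to lose about three quarters of a doubling relative to controls. That should leave visibly fewer nuclei on the coverslips, yet yours are equally dense on the same day. Confluence could hide some difference by letting slower cultures catch up, but glioma cells generally have weak contact inhibition, and masking a deficit this large seems unlikely. A small contribution from division at the wound edge remains possible, without being a reason to discount the result.

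An off-target effect is the other candidate. It would require two different sequences to produce the same reduction by accident, with neither affecting cell density. With silencing confirmed at both RNA and protein level, loss of MGP is much the simpler explanation.

I would carry forward a reduction of about 40%, meaning 60 fewer cells per field or a ratio of 0.60 to control, with the confidence interval calculated from your four experiments. You could write: "Silencing MGP with either of two siRNAs reduced the number of U343MG cells in the wound at 48 hours by about 40%, with no detectable change in cell density in parallel cultures." That is reasonably read as reduced migration and makes MGP worth pursuing. Keep the figure attached to this endpoint, since the effects on single-cell speed or invasion through matrix may differ in size.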